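One antibody against myosin light chain is meant to report when two neighbouring sites both carry phosphate. It does so in native samples, yet on blots it also detects a mutant carrying just one. Probably it depends mainly on that phosphate, which normally seldom occurs alone.

More generally, a selective tool can seem exclusive because its validation omitted the case that would fool it.

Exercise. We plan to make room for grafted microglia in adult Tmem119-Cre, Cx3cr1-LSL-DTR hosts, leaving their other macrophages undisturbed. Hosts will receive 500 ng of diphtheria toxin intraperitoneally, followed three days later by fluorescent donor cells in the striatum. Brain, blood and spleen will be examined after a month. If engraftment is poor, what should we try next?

Solution. More toxin is tempting, but its selectivity would be judged from a narrow sample. Blood and spleen, like the native protein samples, omit the revealing case. The resemblance is one of logic only, since the toxin finds exactly the receptor it should. Lung interstitial macrophages express both driver genes, so hosts described as otherwise undisturbed would already have lost a peripheral population.

These cells succumb to approximately one tenth of the dose shown to reduce microglia, and after that low dose they return within a week. Before escalating, consult expression data across the body and add lung and any other candidate organs. Compare 0, 50, 150 and 500 ng on days 1, 3 and 7, counting interstitial macrophages separately. Increase or repeat the dose only if microglial loss at grafting is insufficient, and report the accompanying lung depletion.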